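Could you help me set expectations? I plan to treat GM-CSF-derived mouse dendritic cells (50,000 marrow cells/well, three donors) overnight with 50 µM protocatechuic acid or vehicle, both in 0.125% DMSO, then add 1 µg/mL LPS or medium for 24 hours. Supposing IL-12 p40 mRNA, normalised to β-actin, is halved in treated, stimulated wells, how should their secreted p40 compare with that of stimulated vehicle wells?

My first question is whether the transcript is a fair guide to this protein. The p40 subunit is controlled largely through transcription and is readily secreted, as monomer, homodimer or part of IL-12 and IL-23. Unlike IL-1β, it needs no separate activation signal for release, so less message should mean less protein in the medium.

I do wonder about timing, because the supernatant accumulates over 24 hours while the mRNA is a snapshot, probably taken after its peak. If protocatechuic acid only hastened the late decline, secretion could be nearly unchanged. But the cells have been exposed overnight before LPS arrives, so an effect throughout the response seems more likely. I expect timing to shift the size of the reduction without removing it.

I also notice that β-actin normalisation gives roughly a per-cell value, whereas secretion is measured per well. Cancelling a halving would take about twice as many producing cells in treated wells, which is implausible after such a short treatment. Cell loss could exaggerate the fall, since catechols can oxidise in medium and generate peroxide, but 50 µM is a modest dose of this compound and I would not expect substantial killing. The DMSO is low and matched, so it should not bias the comparison.

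I would therefore expect secreted p40 to be clearly lower in treated, stimulated wells, at roughly half the stimulated vehicle level, although the two ratios need not match exactly. Both unstimulated groups should be far lower. I would compare within each donor and dilute the supernatants into the assay's working range, since LPS-stimulated dendritic cells make abundant p40.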